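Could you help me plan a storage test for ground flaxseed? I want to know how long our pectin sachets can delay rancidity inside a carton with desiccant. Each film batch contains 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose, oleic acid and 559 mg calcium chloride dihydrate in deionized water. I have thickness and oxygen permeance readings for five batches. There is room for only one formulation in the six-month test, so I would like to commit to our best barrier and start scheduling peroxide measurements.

Settle the calcium salt first, because rancidity depends on oxygen getting in. Your chloride acidifies the mixture to around 3.5, pectin's pKa. Propionate brings it nearer 4.8 and can tighten the barrier, probably by making more carboxylates available for crosslinking.

Cast batches with 708 mg anhydrous calcium propionate instead, preserving your 3.8 mmol calcium, and verify the pH. Not every lab sees an improvement, so test replicates of both recipes at the carton's humidity. Make your sachets from whichever gives lower permeance times thickness, then begin the peroxide measurements.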